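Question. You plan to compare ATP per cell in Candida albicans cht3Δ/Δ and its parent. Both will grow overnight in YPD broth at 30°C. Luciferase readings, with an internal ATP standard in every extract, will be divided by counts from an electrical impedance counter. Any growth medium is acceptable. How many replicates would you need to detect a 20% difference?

Model answer. Unequal quenching of luciferase is the obvious concern, but the internal standards correct for it. The weaker point is the denominator, which takes each passing object to be one individual. Whenever individuals are joined, such a tally falls short and each seems to hold too much. In DNA cloning, two unrelated inserts carried in one circle can likewise pass for one, because short-read assembly merges the vector copies between them.

Here the objects are electrical pulses. Without the chitinase Cht3, cells in YPD broth stay attached after division, and a whole chain gives one pulse. If mutant particles held three times as many cells as the parent's, identical cells would seem to contain three times the ATP. Replication would only make that error more precise.

The preparation must therefore change first. The defect depends on growth conditions, appearing in YPD broth at 30°C and 37°C but not evidently on nutrient-poor Winge agar at 30°C. Grow both strains on that agar for 24 hours, restreak for 14 hours, and harvest directly into PBS. The evidence for separation is qualitative, so inspect a few hundred particles per strain for similar numbers of cells per particle. Then calculate the replicates needed from the variance among independent pilot plates.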